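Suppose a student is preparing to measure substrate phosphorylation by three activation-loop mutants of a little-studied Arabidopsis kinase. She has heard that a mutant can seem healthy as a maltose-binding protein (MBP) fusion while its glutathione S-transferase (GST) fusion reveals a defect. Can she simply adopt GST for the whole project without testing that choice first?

She needs to check first. GST results track plant rescue across several variants of Arabidopsis SnRK2.6, including Y182F, which is active with MBP, almost inactive with GST, and unable to rescue. Wild type works with both. However, the cause of the disagreement is unknown and may lie in the preparations or assay conditions, so GST cannot be assumed to be the better guide for another kinase.

The check is a short time course of sequence-verified wild type and mutant under both tags, in equal molar amounts on one gel, repeated with fresh preparations. For each tag, subtract the rate of a kinase-dead control from both linear rates, then divide mutant by wild type. Ratios that agree within preparation variation can be reported. A reproducible difference is called construct-dependent, and cleaving the tags is worth trying next.

Two rules can be adopted immediately. She should provisionally count a mutant that fails under one tag as impaired, and require rescue of a null plant before declaring any residue dispensable.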